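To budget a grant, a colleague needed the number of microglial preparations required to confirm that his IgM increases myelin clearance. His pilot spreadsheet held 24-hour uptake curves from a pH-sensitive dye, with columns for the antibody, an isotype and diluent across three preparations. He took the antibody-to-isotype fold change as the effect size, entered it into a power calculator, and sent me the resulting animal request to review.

The request depends on an effect size that may not represent increased clearance. Isotype IgM can hold uptake below the diluent level, inflating his fold change. Required sample size varies roughly with the inverse square of the log effect. If suppression supplied half that effect, he would need around four times as many preparations at the same variability. If it supplied all of it, there would be no increase to confirm.

I would ask for these revisions.

1. Confirm that the diluent wells contained cells and myelin and shared each plate with both antibodies. Check that buffers matched, preservatives were removed and complement was available, for example from 0.5% non-inactivated serum.
2. Subtract background and integrate each curve. Within preparations, calculate test over diluent (T/V), isotype over diluent (C/V) and test over isotype (T/C). Tabulate all three with intervals derived from their logs.
3. Base the power calculation for increased clearance on the mean and standard deviation of log(T/V), allowing for the uncertainty of a small pilot. Power specificity separately from log(T/C), and budget for the larger number. If T/V is near 1, reconsider the aim before ordering animals.
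4. Specify that success requires a T/V interval above 1, with T/C also passing for a specific effect.
5. Retain all three arms in the new work, imaging two-hourly for 24 hours. Use spare wells for both IgMs at 20 and 80 µg/mL, testing each diluent-normalized slope against zero.
6. Budget for verification. Enhancement should fade under Fc blockade and vanish with unrelated membranes. CNPase in lysates needs both controls at each duration. Cytochalasin D stops basal uptake as well, so it supports internalization only.

He should not apply a standard discount, because suppression has not been established beyond one laboratory's reagent. His own C/V shows whether it matters here and whether to buy a second nonbinding IgM.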